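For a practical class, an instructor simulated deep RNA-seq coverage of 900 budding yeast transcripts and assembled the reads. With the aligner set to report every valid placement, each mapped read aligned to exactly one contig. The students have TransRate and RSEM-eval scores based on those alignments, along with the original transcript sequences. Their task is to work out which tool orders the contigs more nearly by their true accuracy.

The comparison follows from what each number measures. A contig can include wrong bases or omit right ones. After reciprocal best matching, precision P is thus correct bases over contig length, recall R is correct bases over transcript length, and F = 2PR/(P + R) combines them. The tools instead judge a contig through the reads assigned to it.

Those measures can diverge when contigs compete for reads. An accurate contig nested inside another may surrender all its reads and fall to the lowest score. Enough such contigs can reverse a ranking of tools, which calls for reporting correlations with and without them.

Competition, however, requires reads with more than one placement. Here all placements were sought and every mapped read had just one, so no contig lost reads to another. Low scores reflect each contig's own evidence and belong in the comparison.

Calculate one Spearman correlation with F per tool across all matched contigs, giving ties average ranks. Report both, their difference with a paired bootstrap interval, and the matched and unmatched counts.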